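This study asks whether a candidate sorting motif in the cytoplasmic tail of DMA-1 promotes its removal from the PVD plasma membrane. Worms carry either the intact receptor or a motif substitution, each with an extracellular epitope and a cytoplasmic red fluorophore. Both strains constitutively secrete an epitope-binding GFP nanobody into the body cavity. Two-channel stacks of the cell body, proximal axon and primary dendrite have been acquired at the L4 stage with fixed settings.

The expected direction of change will be fixed before unblinding, according to which pool supplies the wild-type signal. We will compare summed punctate and diffuse green, then classify puncta using RAB-7 and AP-2 overlap and photobleaching of directly tagged receptor. Poorly recovering, RAB-7-positive puncta will count as internal.

Simply testing for increased brightness could reject a functional motif. Nanobody enters with the receptor and can accumulate despite acidification and breakdown. Total green is S(1 + kT), for surface signal S, uptake rate constant k and effective internal lifetime T. Eliminating uptake lowers this total unless S grows at least (1 + kT)-fold.

If internal signal dominates, lower total green together with fewer puncta per micron will therefore support an uptake defect. If surface signal dominates, a defect may instead raise intensity. Internal dominance remains an inference for DMA-1, so no effect size is assumed.

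Any dimming will be checked against red expression, retention in the cell body and nanobody secretion. Conclusions about receptor distribution will require a direct endogenous tag.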